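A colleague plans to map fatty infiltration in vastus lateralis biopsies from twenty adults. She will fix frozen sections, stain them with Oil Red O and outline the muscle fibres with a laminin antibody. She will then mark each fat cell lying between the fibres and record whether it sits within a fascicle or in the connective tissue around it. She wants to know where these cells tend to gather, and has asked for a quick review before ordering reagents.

The stain would need changing if she were dividing lipid inside human muscle fibres into edge and centre. Oil Red O assigns more of that lipid to the edge than BODIPY 493/503 does, so it cannot establish preferential peripheral storage or use by itself. Her targets, however, are whole fat cells between the fibres, and the dye serves only to locate them. How the signal divides within a fibre cannot alter which side of a fascicle boundary a fat cell occupies. She should order the Oil Red O and proceed as planned.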